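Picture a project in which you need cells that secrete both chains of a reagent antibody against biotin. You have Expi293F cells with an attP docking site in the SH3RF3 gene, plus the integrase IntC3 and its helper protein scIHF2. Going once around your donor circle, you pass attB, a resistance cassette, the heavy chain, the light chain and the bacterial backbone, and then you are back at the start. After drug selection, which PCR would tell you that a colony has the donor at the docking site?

Use the ordinary attB junction screen. The integrase joins the donor's attB element to its natural partner, attP, in the chromosome. So cut your circle at attB on paper, lay it into the docking site, and put a primer pair across each of the two new boundaries. Remember to draw the backbone, since a single crossover brings in everything on the circle.

Now, when would that advice let you down? It fails when the integrase is offered a particular choice. In these very cells, with these two proteins, a roughly 11 kb antibody plasmid bearing both attB and another element, attL, turns up mainly as a complete plasmid inserted through attL among the selected, targeted clones. Someone looking only for attB boundaries would throw those clones away.

But think back to our walk around the circle. We met attB and never met attL. A plasmid cannot enter through a site it lacks, whatever the reason for that other outcome. You therefore run the two standard reactions and carry forward the colonies that give both junctions.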